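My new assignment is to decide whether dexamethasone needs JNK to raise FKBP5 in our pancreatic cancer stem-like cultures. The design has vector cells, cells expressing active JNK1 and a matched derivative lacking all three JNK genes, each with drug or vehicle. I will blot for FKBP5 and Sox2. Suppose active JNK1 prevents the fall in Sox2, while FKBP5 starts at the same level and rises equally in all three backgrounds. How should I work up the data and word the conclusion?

I should run the planned comparison and, given that pattern, call the FKBP5 increase independent of JNK.

I would hesitate if my only evidence were that active JNK1 failed to block it. Dexamethasone suppresses the family, and in cultured pancreatic cancer stem-like cells its members have different jobs. Survivin depends mainly on JNK2 and keeps falling when JNK1 is supplied. An unrescued protein can therefore still belong to the family, provided another member is there to control it.

One of my backgrounds has no JNK genes at all, and the full FKBP5 response would be occurring there. Neither JNK2 nor JNK3 could be carrying the signal, alone or as a backup for JNK1. However the isoforms divide their work in the parental cells, the drug would need none of them for this increase.

That leaves the ordinary workup.

1. I will seed the three backgrounds at matched density, give dexamethasone or vehicle for the same period, and harvest them together in our usual independent replicates.

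2. I will load equal protein, keep each replicate's six conditions on one membrane, and measure the bands within the linear range.

3. After normalizing to the loading control, I will divide each treated value by the vehicle value from the same background.

4. I will plot those fold changes with confidence intervals. The Sox2 comparison is between vector and active JNK1, and the FKBP5 comparison covers all three backgrounds.

With Sox2 protected and FKBP5 rising equally throughout, I will write that active JNK1 blocks the Sox2 decrease and that dexamethasone induces FKBP5 without requiring JNK.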